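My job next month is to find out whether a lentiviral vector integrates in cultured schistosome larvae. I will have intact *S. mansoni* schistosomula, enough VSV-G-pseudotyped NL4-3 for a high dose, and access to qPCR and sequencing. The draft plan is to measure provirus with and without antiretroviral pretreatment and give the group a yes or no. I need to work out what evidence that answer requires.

The draft's weak point is that it would probably say no even if the answer were yes. In this system AZT, nevirapine and 118-D-24 make no detectable dent in provirus PCR, while sequencing finds integration in larvae given no drug. I don't need to settle why. My best option is evidence that doesn't rely on a drug acting inside a worm.

First I need a different negative control. I'll DNase-treat the vector, put half at 65°C for two hours, and dose the larvae equally. Between 24 and 48 hours I'll measure early and late cDNA, expecting almost nothing from the heated half. That won't finish the job, since heated particles may fail to enter and intact ones could simply be carrying DNA in.

Next I need linkage to the genome. I'll preamplify between vector and plentiful host retrotransposons with two independent anchor sets, then do vector-specific qPCR. Dividing those copies by the copies in unamplified DNA, diluted identically, should put active vector well above heated.

The junction sequences matter most. I'll keep reads with the vector end and no fewer than 30 uniquely mapped worm bases at mapping quality 30, strip duplicates, and treat sites within 250 bases as one. Then I'll pick out those where the long terminal repeat's closing CA abuts host sequence, since that is how integrase leaves it. Around one in ten would be normal. I can't assign the rest among unclear integrase events, host repair and library artifacts.

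Signal in the heated arm, or signal without junctions, would send me looking for plasmid or unintegrated DNA. If the group wants inhibitors anyway, I'll run the same stocks and PCR on mammalian cells, and retire the larval drug arm if only the cells respond.

I will answer yes on heat sensitivity plus CA junctions, with that count shown apart from the remaining junctions and the overall PCR value.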